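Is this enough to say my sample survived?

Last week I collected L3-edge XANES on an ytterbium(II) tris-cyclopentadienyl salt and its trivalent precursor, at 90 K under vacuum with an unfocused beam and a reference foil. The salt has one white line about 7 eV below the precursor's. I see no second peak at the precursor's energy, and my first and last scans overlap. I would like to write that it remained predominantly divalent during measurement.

Yes, the peak positions support that statement.

They become a weak test when reduction puts the extra electron into a 5d orbital, as in the corresponding complexes of Gd, Tb, Dy, Ho, Er and Lu. The white line then usually drops by 1 eV or less, or about 2 eV for Lu, and an intact sample looks oxidized. For those compounds, one examines the second derivative for the loss of a trivalent shoulder 2–3 eV below the peak.

Your metal is ytterbium. Its divalent ion is 4f¹⁴5d⁰, and the added 4f electron lowers the white line by 7–8 eV. The two oxidation states give well-separated peaks, so the ordinary analysis is the right one.

1. Align every scan using the foil, then apply the same background subtraction and normalization to both compounds.
2. Read each white-line maximum from the point where dμ/dE = 0, and report the difference. Your value of about 7 eV is what this reduction should give.
3. Inspect the salt's spectrum 7–8 eV above its white line, using the precursor to fix the position. Trivalent contamination would produce a peak there, and you see none.
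4. Overlay early and late scans. Oxidation in the beam would shrink the lower peak and build up the higher one, so your matching scans indicate stability.

Do not require the rising-edge shoulder to disappear. Yb(II) keeps it, as do Sm(II) and Tm(II), and treating it as contamination would lead you to reject good material.

You can write that the salt remained predominantly Yb(II), citing the shift, the lack of a discernible trivalent peak and the agreement between scans. Show both spectra and state the measurement conditions. If you later want a numerical upper limit on Yb(III), measure known mixtures to find how small a contaminant peak you could detect at your noise level.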